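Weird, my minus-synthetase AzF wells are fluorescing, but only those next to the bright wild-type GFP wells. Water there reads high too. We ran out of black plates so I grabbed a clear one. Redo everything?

No, that's almost certainly light from the bright GFP wells spilling through the clear plastic, since water reads high there too. You can reread the same reactions:

1. Borrow a black plate and transfer equal volumes of everything, including blanks.
2. Failing that, use a fresh clear plate and put the wild-type samples on a separate one, keeping the gain fixed. Space the other samples apart, since good AzF reactions can spill over too.
3. Check that the minus-synthetase wells now match a no-template reaction, which accounts for the extract's own fluorescence.

Keep the samples sealed, cold and dark until then. If those wells stay high after the water drops, run unboiled samples on a gel and image the fluorescence to check for real GFP.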